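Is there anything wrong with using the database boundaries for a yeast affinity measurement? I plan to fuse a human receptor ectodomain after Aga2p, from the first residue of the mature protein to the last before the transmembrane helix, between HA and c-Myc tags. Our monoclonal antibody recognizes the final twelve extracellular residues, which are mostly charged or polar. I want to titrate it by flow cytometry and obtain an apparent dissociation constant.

Those boundaries suit your experiment. The full annotated region becomes a concern when it carries dispensable hydrophobic segments outside the fold. For human CD19 after Aga2p, retaining the native signal peptide and a largely hydrophobic membrane-proximal stretch greatly weakens both tags and leaves almost no conformational antibody binding.

Your antibody, however, binds the membrane-proximal residues themselves. Cutting them off would delete the site you want to measure. They are also polar, and your insert already starts after the signal peptide, so you can proceed normally.

1. Clone the region as planned, and sequence it to confirm that both tags are in frame.
2. Grow three independent cultures and induce them. Overnight at 20 °C in SG-CAA is a workable condition.
3. Stain a sample for both tags to confirm that the complete fusion reaches the surface. Include yeast displaying an unrelated protein as a background control.
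4. Prepare an antibody dilution series extending about a hundredfold above and below the expected dissociation constant, plus a tube without antibody. Use enough volume to keep antibody in at least tenfold excess over displayed antigen.
5. Incubate at a fixed temperature until binding reaches equilibrium. Check a low concentration at a longer time to make sure the signal has stopped rising.
6. Wash with cold buffer and add fluorescent secondary antibody on ice. Use HA to identify displaying cells, because an antibody on the neighbouring c-Myc tag might obstruct your epitope.
7. Record binding fluorescence in the displaying population. Fit signal = background + amplitude × C / (Kd + C), where C is the antibody concentration.
8. Report the mean and spread across cultures. Call the value apparent, since a bivalent antibody can engage two antigens on one cell.

Keep the full mature ectodomain and run the titration.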